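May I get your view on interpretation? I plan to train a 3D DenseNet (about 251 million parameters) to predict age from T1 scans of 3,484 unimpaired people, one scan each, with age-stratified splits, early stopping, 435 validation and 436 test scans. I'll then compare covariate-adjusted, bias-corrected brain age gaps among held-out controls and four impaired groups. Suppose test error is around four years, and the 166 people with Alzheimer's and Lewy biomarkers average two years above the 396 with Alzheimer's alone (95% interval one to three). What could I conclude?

Your network has about 72,000 parameters per training scan, so it could certainly memorize the training set. What matters, though, is its behaviour on unseen people. Your four-year test error already includes the cost of overfitting, and neither disease group contributed to training. To manufacture the result, the network would have to err systematically by two years more in one group, which parameter count alone gives it no reason to do.

We can set that individual error beside the group difference. A mean absolute error of four years implies a standard deviation of roughly five. With 166 and 396 people, the standard error of the difference is about 5 × √(1/166 + 1/396), or 0.46 years. Your two years are about four standard errors, and the expected interval of roughly ±0.9 matches the one you quote. That interval is conditional on this trained network, so retraining could move the estimate somewhat.

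Predictions also shrink towards the training mean and can flatten at the oldest ages. If predicted age rose by only 0.7 years per real year, a three-year age imbalance would create about 0.9 years of spurious gap. Your bias correction and covariate adjustment, assuming it includes age, should remove most of that. Any remaining ceiling would tend to understate the excess in the more atrophied group.

You can reasonably conclude that people with both biomarkers have brains that look about two years older on T1 imaging than those with Alzheimer's markers alone, plausibly by one to three years, after adjustment. That is consistent with additional neurodegeneration accompanying Lewy co-pathology, and model size is no reason to discount it. It is a group-level association, too small relative to the scatter to classify individuals, and this comparison alone does not establish causation, synergy or a faster rate of ageing.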